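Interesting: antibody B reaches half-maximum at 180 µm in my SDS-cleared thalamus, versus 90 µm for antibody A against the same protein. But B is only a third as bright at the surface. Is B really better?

Not necessarily. Half-maximum is relative to each antibody's own peak, so B's flatter profile can flatter it. If both decay roughly exponentially, they are equally bright at about 285 µm, and A is brighter everywhere shallower.

- B may bind more weakly, letting it travel farther, or its signal may include substantial background.
- A may be getting used up near the surface, which more antibody and a longer incubation should help.

Stain adjacent slices with each at your usual concentration and three times that, plus a no-primary control. Then cut through them and image the fresh face, which removes optical attenuation from the comparison. Choose whichever gives the correct pattern and better signal over background at your working depth. B wins for counting if its dimmer staining still segments cleanly throughout.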